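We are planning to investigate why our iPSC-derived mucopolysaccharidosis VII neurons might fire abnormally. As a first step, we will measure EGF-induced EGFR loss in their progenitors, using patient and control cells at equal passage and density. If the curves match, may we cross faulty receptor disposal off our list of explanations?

Crowding can alter receptor turnover, but equal density removes that concern. What troubles me is excluding a whole mechanism from one probe at one developmental stage. Faults restricted to another transport route, or arising later, pass such a test unnoticed. Matching curves would clear only EGFR in progenitors, and you could discard a real lead.

Though evidence is slim, this disease can block degradation selectively. Patient neurons remove EGFR yet retain the coxsackievirus and adenovirus receptor (CAR), probably because it is internalized through lipid rafts. Progenitors remove both, and β-glucuronidase corrects the neurons.

Move the experiment into control, patient and enzyme-treated neurons, and follow both receptors. Give separate wells EGF or recombinant canine adenovirus type 2 fiber knob, initially at 200 ng/mL, and choose chase times that give obvious loss in controls. If either receptor lingers, keep disposal on your list.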